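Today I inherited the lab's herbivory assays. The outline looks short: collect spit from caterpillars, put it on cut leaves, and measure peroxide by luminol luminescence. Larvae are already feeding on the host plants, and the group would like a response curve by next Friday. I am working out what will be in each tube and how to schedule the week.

Whatever I put on the leaves will end up in the light reaction too. That matters, because raw *Mythimna loreyi* spit darkens luminol even at one part in 500, enough to flatten the curve from responding rice strips. I cannot count on heat to destroy a small inhibitor, and watering the spit down would thin out the elicitor as well.

So one night goes to dialysis. I will clear the spit by spinning, load it unheated into a 3.5 kDa bag, and give it several generous changes of cold water. The bag's contents are what I keep.

Next morning I will test a 2 µM peroxide spike without leaves, since this behavior is established for only one insect and plant. If my diluted preparation shows a much smaller increase than water does, it goes back in the bag.

Then I need a full day for rested strips dosed at 1:100, allowing for swelling, with water controls and readings at zero, one, three and five hours. I will label the curve "high-molecular-weight fraction," as small elicitors may have washed out.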